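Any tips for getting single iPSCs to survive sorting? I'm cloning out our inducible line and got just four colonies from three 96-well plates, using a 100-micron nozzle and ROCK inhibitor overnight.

My first change would be better support for the first few days, because overnight ROCK inhibitor is often too little for a lone iPSC. Use CloneR2 as directed, or the CEPT cocktail for about three days, in StemFlex or mTeSR Plus on laminin-521. If you only have Y-27632, keep it at 10 µM for three to four days and include a third to a half filtered conditioned medium.

Start with cultures at 50 to 70% confluence, pretreat with inhibitor for an hour, and dissociate gently with Accutase. Your nozzle is fine at about 20 psi or less. Use a viability dye, single-cell mode and a low event rate, and sort within about 30 minutes into 100 µl of prewarmed medium per well. Check alignment on a plate lid first, as droplets can miss the medium.

Spin the plates for a minute at 100 g, leave them for 48 to 72 hours, then feed by half changes. Score at days 10 to 14, when 10 to 30% is a reasonable hope. Leave out the inducer, and pause antibiotic selection until colonies establish.

Alongside, seed one plate by limiting dilution. If it does much better, the sort is the problem, and you can instead plate 500 to 1,000 cells per 10 cm dish and pick isolated colonies, though clonality is less certain. Karyotype your keepers, since harsh cloning favours variants such as 20q11.21 gain.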